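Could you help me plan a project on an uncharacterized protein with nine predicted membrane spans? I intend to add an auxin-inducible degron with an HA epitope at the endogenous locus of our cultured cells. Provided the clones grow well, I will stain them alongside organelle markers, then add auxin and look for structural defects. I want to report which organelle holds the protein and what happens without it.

Build a second line as well, with only a small epitope knocked in at the same end. A degron fusion can appear in the wrong compartment in perfectly healthy cells. One putative Toxoplasma transporter does so at a terminus that tolerates small tags. Neither the cause nor the frequency is established, so your protein needs its own check.

Stain the untreated degron cells beside the small-tag cells, with a marker for the likely destination. Compare cells at the same stage, since location can change with stage, and take a long exposure to catch faint pools.

Test depletion as a separate matter. Confirm normal growth and shape without auxin, efficient loss with it, rescue by a degron-free copy, and the same phenotype from an independent knockdown.

Matching images give no sign of a degron-specific shift, although both tags could share an artefact. If the images differ, report the small-tag location provisionally, especially if that organelle suffers on depletion, and keep the validated degron line for the functional work.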